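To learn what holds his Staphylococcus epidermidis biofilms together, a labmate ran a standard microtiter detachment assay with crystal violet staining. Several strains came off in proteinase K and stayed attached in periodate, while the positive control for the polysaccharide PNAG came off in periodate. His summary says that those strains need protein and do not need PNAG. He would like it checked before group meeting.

Most people would start with these two reagents, but they support only "protein contributes; PNAG undetermined, possibly mixed". A biofilm can need both components and still withstand periodate, even when the control detaches.

He should cleave PNAG directly with dispersin B (20 µg/ml, 30 minutes, 30°C) beside buffer controls. Any of these strains that clearly detaches has a mixed matrix. Periodate resistance varies among laboratories and is absent in some, so he should put both reagents on parallel wells to see whether they disagree in his hands.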